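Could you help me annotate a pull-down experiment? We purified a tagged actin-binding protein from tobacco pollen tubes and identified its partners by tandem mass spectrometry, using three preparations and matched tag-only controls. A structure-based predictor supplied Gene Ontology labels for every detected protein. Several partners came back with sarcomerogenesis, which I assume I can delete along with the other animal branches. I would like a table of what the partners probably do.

Animal and plant functions share branches of the Gene Ontology, whichever instrument produced the protein list. Valid plant terms can lie below forbidden ones, and an animal label can have an informative ancestor. Wholesale deletion loses both.

First, assemble an allowed list from experimental annotations throughout green plants, together with plant-exclusive terms and the ancestors of both. Record what brought in each ancestor.

Second, examine clashes with taxon constraints one at a time. Preserve authentic plant processes, exclude evidence that seems to be miscoded computational prediction, and derive the ancestors again.

Third, convert each unlisted prediction to the deepest allowed term along each of its upward paths. Sarcomerogenesis gives actomyosin structure organization, among others, which is a plausible lead in pollen tubes and much finer than a slim category. Show original and converted labels side by side in your table.

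Finally, audit lost experimental annotations, leftover animal terms and excluded functions that plants really have. Present conversions as hypotheses. Their accuracy is unproven, and you can check it on proteins whose experimental labels were held out.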